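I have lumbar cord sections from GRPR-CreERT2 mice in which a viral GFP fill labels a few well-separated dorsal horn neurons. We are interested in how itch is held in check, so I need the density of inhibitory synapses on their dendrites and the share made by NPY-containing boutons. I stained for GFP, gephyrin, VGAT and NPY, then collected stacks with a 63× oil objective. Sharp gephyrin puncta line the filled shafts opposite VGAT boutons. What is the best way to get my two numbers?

Your existing stain suits both measurements. The known counting problem on GRPR neurons concerns their excitatory synapses, many of which stain so weakly for Homer that they need labelling with Cre-dependent viral PSD95-tagRFP. You are measuring inhibitory synapses with gephyrin, so Homer enters neither number and you can proceed normally.

Start by tracing each filled dendrite in three dimensions and recording its length. Keep NPY switched off while you mark every gephyrin punctum that lies within the fill and faces a VGAT bouton. Judge this in individual optical sections, since projections can create false contacts. Divide the count by the traced length to obtain density.

Next, switch NPY on. Divide the number of marked puncta facing NPY-positive VGAT boutons by the total marked to obtain the input share. Include proximal and distal branches wherever they run, because choosing only NPY-rich areas would inflate that share.

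Repeat this for several cells and sections, summarise the values for each mouse, and describe them as light-microscopic estimates of inhibitory input.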